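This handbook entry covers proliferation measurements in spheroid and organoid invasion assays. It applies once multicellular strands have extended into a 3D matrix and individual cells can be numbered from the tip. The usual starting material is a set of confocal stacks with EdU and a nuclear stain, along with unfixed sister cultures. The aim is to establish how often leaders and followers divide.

Reading EdU as a division map can rank leaders last when they are first, because cells may replicate behind and move forward in G2. Results vary between labs, so verify this for each model.

1. Score EdU, phospho-histone H3, cyclin B1, and Ki-67 by rank. Define G2 as cytoplasmic cyclin B1 without phospho-histone H3, because two-color FUCCI cannot separate it from S.
2. Compute G2/S and M/Ki-67. Stationary cells with uniform phase lengths give level ratios, so tipward increases point to drift.
3. Fix directly after EdU pulses of 15 to 120 minutes. Unlabeled G2 cells are older and should have traveled further forward.
4. Estimate divisions from raw mitotic fractions and confirm them live per cell-hour, since prolonged mitosis inflates snapshots.
5. Average signed, tip-relative velocities over roughly a hundred tracks aligned at division, because random motion overwhelms single tracks.
6. Put the measured drift, diffusivity, and phase durations into a transport model fitted to the S profile. Matching the observed mitoses shows that the drift is sufficient.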